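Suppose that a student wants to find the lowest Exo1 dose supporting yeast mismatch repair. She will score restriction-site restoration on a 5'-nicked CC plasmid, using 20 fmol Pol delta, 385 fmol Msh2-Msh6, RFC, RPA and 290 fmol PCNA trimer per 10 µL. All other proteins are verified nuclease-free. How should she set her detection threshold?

Contaminating nuclease would be the obvious worry, but it has been excluded. Consider instead that two components depend on one limited partner, so either may reduce what the other achieves. On a test strip, surplus detector antibody can weaken the line, probably by taking sites needed for capture.

Here Msh2-Msh6 probably deprives Pol delta of PCNA. A threshold based on the polymerase's own strand-displacement product would be too high, hiding effective low doses.

Msh2-Msh6 at about 1.3 per PCNA trimer almost abolishes that product. This requires its PCNA interaction but not mispair binding, and nuclease brings the yield back. She should therefore set the threshold from replicates containing Msh2-Msh6 without Exo1, then titrate around 1 fmol Exo1, counting normal-sized fragments. A lane lacking both proteins will identify the slower, flap-bearing fragment, but its signal should never be subtracted.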